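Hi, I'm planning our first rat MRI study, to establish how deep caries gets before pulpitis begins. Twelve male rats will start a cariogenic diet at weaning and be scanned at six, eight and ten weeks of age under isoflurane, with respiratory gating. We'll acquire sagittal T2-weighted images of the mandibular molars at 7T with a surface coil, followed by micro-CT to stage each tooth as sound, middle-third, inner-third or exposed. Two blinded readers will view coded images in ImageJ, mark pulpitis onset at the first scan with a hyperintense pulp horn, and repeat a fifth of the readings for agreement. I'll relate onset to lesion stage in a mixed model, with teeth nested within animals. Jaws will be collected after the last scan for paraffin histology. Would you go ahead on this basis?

Suppose our readers agree perfectly and the model places pulpitis at a shallow lesion stage, yet the answer is wrong. Motion is an unlikely cause, given anaesthesia and gating, and micro-CT should stage mineral loss adequately. Nesting handles the dependence between teeth. Fortnightly scans blur the timing, but they would not create inflammation where none exists.

The vulnerable step is equating a bright horn with pulpitis. Healthy pulp is already bright on T2-weighted images because it is watery tissue surrounded by dentine that gives almost no signal. Young rats have particularly large, vascular pulps, which are still maturing between six and ten weeks. We could therefore mark onset at the first scan in perfectly healthy teeth. A horn is also only roughly a few tenths of a millimetre across, so slice placement changes its apparent brightness, as does distance from the surface coil. Meanwhile, reparative dentine or necrosis could darken a diseased horn. Repeated readings would reproduce all these errors.

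Would the sound teeth protect us? They could expose the problem, but our rule does not define brightness relative to them, and few may remain sound on this diet. Final histology can check the ten-week images, but it cannot tell us whether a horn was inflamed four weeks earlier. We also lack a healthy baseline, since the first scan follows about three weeks of cariogenic feeding.

I would hold the main study for a small pilot with two additions. First, we scan age-matched rats on a non-cariogenic diet to define the normal horn signal for each molar, corrected for coil falloff and normalized to adjacent muscle. Second, we collect jaws from both diet groups immediately after scanning at each age, to test whether signal above that range matches histological inflammation. We use MRI to date onset only if it does. I am quite sure that the current rule carries a serious risk of labelling normal pulp as inflamed.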